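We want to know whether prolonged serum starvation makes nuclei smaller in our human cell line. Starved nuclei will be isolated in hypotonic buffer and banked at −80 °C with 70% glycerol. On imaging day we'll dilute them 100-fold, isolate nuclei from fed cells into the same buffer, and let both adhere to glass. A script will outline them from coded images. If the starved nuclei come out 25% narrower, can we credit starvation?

Biased outlining is the usual objection, but a script working on coded images takes care of that.

I'm more concerned that your groups reach the same buffer by different routes. A specimen can keep a change acquired in storage after the storage conditions are gone, and if only one group was stored, that change gets counted as a treatment effect.

Here only the starved nuclei pass through glycerol and the freezer, which happens to push size in the very direction you're looking for. You could get your whole 25% with starvation doing nothing.

Isolated nuclei kept at −80 °C in 70% glycerol can remain about a quarter narrower and a third lower after dilution into their original buffer. Nobody knows why, and the figures are rough, so don't simply subtract them. Either measure both groups fresh, or bank both for equal times and image them at the same delay after thawing. I'd choose fresh, since your question concerns what starvation alone does. Measure at least 20 nuclei per group in each preparation, averaging the long and short axes for width and taking height from a calibrated stack. Credit starvation only with a difference that appears between nuclei of the same storage history.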